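What has a result survived when it survives resampling? Plankton researchers predict feeding habits from environmental RNA matched against a species database. An apparent seasonal change of diet can vanish with a second database, probably because each captures only transcripts resembling its entries. Redrawing reads never tests those gaps.

Repeat batches of polymer microparticles are similarly blind to their stirrer. A different model, set to the same speed, can shift particle size enough to imitate a change of recipe, possibly through motor behaviour. Both kinds of repeat carry one unexamined choice along with them.

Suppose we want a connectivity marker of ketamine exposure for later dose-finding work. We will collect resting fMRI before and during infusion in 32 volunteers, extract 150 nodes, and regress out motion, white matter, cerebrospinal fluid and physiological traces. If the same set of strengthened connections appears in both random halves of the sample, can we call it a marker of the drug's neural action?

The halves correspond to the redrawn reads or repeat batches, and their common denoising to the database or stirrer. Ketamine raises heart rate and probably leaves patterned artefacts in both halves, so the marker might track bodily effects. Its direction is also insecure: changes that are mostly increases after tissue or physiological regression can become mostly decreases after denoising by independent component analysis (ICA). Unlike swapping a stirrer, adding ICA uses up degrees of freedom, which needs its own control. However good the traces, do the following before adopting the marker.

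1. Run spatial ICA on every run, and inspect noise labels in both drug states.
2. Regress out noise components, 24 motion terms and physiological terms together.
3. Repeat with tissue, physiological and ICA regressors separately, always including motion.
4. Phase-randomise each ICA and physiological regressor until its correlation with the original is below 0.1 in magnitude. Add these to the tissue model, and suspect nonspecific signal loss if it now matches ICA.
5. Call only the changes shared across pipelines robust.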